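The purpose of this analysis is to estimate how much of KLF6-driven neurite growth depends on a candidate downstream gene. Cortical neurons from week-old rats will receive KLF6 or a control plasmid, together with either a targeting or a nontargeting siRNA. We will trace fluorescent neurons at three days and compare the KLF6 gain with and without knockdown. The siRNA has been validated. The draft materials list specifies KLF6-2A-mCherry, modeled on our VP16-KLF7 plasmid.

The materials list will be amended to use untagged KLF6, since the estimate depends on having a full response to block. Unlike VP16-KLF7, KLF6 can forfeit well over half of its effect when followed by 2A-mherCry. With so little gain remaining, complete blockade and no blockade could be hard to distinguish.

All four groups will receive equal total DNA, consisting of one part EGFP reporter plasmid and four parts CMV plasmid encoding either KLF6, with its stop codon intact, or EBFP. Immunostaining will verify elevated KLF6 in green neurons under both siRNA treatments. We will trace βIII-tubulin in at least 200 green neurons per group and analyze culture means from a minimum of three litters.

For each siRNA, gain is mean KLF6 length minus mean EBFP length. The dependent fraction is 1 − (gain with knockdown)/(gain with nontargeting siRNA). A weakened construct pushes that denominator toward zero and makes the fraction unstable.

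The magnitude of the linkage problem is uncertain. A linked plasmid will be admitted only if a parallel check gives (linked − control)/(untagged − control) close to one.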